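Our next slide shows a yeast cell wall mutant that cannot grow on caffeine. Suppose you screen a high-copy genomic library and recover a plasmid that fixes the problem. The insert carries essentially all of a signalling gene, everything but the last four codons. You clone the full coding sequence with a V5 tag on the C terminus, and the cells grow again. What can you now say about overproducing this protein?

Look at those four missing codons. The stop codon went with them, so translation runs on into the plasmid. Your V5 version also has an unnatural ending, and disturbing that end might be the entire reason either construct works.

So sequence the junctions and translate until you reach a stop. Then make what nobody has tested, the complete, untagged gene with its native flanks in the same vector. Plate all three together on caffeine with an empty-vector control. You may credit extra wild-type protein only when that plain gene rescues about as well.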